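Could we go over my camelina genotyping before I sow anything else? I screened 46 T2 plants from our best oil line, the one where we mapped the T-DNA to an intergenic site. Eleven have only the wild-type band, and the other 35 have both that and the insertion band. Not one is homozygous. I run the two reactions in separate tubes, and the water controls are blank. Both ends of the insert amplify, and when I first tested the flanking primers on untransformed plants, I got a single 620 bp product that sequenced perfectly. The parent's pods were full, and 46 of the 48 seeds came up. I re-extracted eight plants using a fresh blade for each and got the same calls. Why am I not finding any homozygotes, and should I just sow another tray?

Don't sow another tray yet. You probably have about a dozen homozygotes among those 35 plants. Camelina is hexaploid, with three very similar subgenomes, so your flanking primers probably amplify a related copy of the site, giving a wild-type band even when both target alleles carry the T-DNA. A clean 620 bp sequence from untransformed plants doesn't exclude this, because there the perfectly matched target can outcompete the other copies. In a homozygote the target is too long to amplify, so a copy of the same size can take over.

Your 35 carriers to 11 noncarriers is almost exactly 3:1. Those counts alone can't exclude the 2:1 expected from lethality, but full pods and 46 of 48 seeds emerging argue strongly against it. Poor transmission through pollen or eggs would push you towards 1:1.

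Start by sequencing the wild-type band from a dozen of the carriers themselves. Compare those reads, the primers and both junction flanks with all three subgenomes. A plant whose band comes only from a related copy is a probable homozygote. Identify the copy carrying the insert, then design primers spanning the site with their 3' ends on bases unique to it, moving further out if necessary. Run an annealing gradient of about 56 to 66°C on wild-type DNA and those carriers, then retest all 35. Roughly a third should lose the wild-type band while keeping the insertion band. Keep DNA from one as a negative control for the flanking reaction.

If the carriers' bands all match the true target, the next suspect is an abnormal insertion, such as a duplication of the flanking DNA during integration. In that case, or if the copies are too similar to separate, measure T-DNA dosage by digital PCR or triplicate qPCR against a reference gene. Homozygotes should give twice the hemizygous dose, and DNA from the T1 parent makes a good calibrator.

Meanwhile, keep all 35, bag them and harvest each separately. Your fallback is to score 20 to 24 T3 seedlings per plant by insertion PCR. An all-positive family indicates a homozygous parent, since a hemizygote would give that less than 1% of the time. If this is the line's only insertion, you can score the marker instead, or simply the dry seed if your construct carries DsRed.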